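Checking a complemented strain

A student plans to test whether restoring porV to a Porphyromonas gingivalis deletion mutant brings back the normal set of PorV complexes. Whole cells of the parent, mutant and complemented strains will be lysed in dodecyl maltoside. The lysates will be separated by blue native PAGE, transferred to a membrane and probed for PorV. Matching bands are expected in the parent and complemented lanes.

Sample preparation depends on the starting material. Outer membrane vesicles of this species smear when their dodecyl maltoside extracts go directly onto the gel, so they normally receive one wash in 0.5% detergent on a 100 kDa ultrafilter. Here the antibody is detecting PorV in lysates of whole cells, where its complexes separate well without that treatment. The standard procedure is therefore appropriate. The student should clarify the three lysates, add Coomassie G-250, load equal protein directly and compare the band positions on the blot.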